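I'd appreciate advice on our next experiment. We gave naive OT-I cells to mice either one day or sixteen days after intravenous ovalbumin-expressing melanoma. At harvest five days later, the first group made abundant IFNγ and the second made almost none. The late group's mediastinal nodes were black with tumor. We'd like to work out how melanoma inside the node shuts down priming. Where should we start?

First test whether invasion matters. Your early response is probably an injection artifact, and even small, nonprogressing nodules can activate T cells in clear nodes without making them effectors.

Add a day 7 transfer, and repeat all three timings with a stable, noninvasive line alongside unchallenged controls. Read CD69 after one day and restimulated IFNγ after five. Assay nodes for a tumor transcript at both transfer and harvest, since invasion can occur between them. If clear nodes show normal CD69 but poor IFNγ, invasion is unnecessary. Published findings conflict, so establish this in your system before pursuing mechanisms.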